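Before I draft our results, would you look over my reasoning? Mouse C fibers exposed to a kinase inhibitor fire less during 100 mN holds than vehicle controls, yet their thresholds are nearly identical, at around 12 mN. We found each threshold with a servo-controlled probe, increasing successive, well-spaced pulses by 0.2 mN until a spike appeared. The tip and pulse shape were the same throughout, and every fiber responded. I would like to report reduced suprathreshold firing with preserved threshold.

Your measurements suit that conclusion, and the ordinary analysis will do. Matching thresholds are misleading when they come from von Frey filaments, whose wide spacing can put quite different fibers on the same value. Your probe advanced by 0.2 mN, which is under 2% of a typical threshold, and its force was controlled. A substantial shift could not hide between those levels, so you have no need to record again with a continuous ramp.

1. Compare the thresholds you already have, allowing for fibers that came from the same mouse. Give the difference and its confidence interval.
2. Confirm, as for any claim of similarity, that the interval excludes a change you would consider important. If it is wide, report that uncertainty.
3. Compare spike counts during the 100 mN holds, again with an effect size and interval.
4. State the increment, pulse shape and tip size in the methods so that readers can see the resolution.

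Provided the threshold interval is tight, go ahead and write that the inhibitor reduces suprathreshold firing in C fibers while preserving mechanical threshold.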